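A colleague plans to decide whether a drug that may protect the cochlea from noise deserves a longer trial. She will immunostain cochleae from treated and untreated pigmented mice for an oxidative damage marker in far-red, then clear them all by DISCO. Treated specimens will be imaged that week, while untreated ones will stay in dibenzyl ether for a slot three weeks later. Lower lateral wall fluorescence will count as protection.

Lateral wall brightness combines antibody label with background from the stria vascularis. In stained, DISCO-cleared cochleae from pigmented mice, more than one to two weeks in dibenzyl ether is almost always followed by nonspecific far-red and near-infrared strial fluorescence, sometimes exceeding the label. Only her untreated group would wait that long, so a useless drug could look protective. She should image both groups within a week of clearing, or clear both in ethyl cinnamate, where signal and background can keep for up to several weeks. Given her bookings, I recommend ethyl cinnamate, with both groups mixed across sessions.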